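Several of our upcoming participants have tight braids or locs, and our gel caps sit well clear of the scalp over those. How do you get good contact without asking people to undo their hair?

Work with the partings, since braids and locs often leave plenty of exposed scalp. Size the cap over the hair, ease loose braids aside so the holders settle between them, and hold everything down with elastic net bandage. Clean each spot with a cotton swab and a little prep paste, then use a blunt syringe to build a column of thick gel from the scalp upwards. Runny gel spreads and bridges channels.

If the gap is more than several millimetres, as it often is over cornrows, switch to individual cup electrodes fixed in the partings with Ten20 paste, provided your amplifier accepts them. Secure the ground and reference first, then the channels your analysis needs. A shift of about a centimetre is usually tolerable for broad ERPs, but keep positions symmetrical and photograph or digitise them. For denser coverage, long-pin dry electrodes can reach through, though they are noisier and less comfortable.

Beforehand, send everyone a photo of the setup, ask about their style and any extensions, and request a clean, dry scalp without oils. People with braids may prefer a slot between styles. Use minimal gel or paste around locs, where residue is hard to remove, and offer warm water and cloths afterwards. Allow an extra 30 minutes for your first few sessions.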